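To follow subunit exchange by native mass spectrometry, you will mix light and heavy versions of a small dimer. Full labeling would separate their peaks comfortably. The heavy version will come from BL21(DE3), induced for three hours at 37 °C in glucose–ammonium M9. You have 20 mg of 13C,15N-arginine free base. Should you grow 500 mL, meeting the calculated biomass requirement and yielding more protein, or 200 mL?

Model answer: Instrument resolution is no obstacle, because fully labeled protein is comfortably resolved.

The larger culture relies on a minimal ration of something the host can synthesize. Such rations may not displace internal production, even under feedback control, so extra product can come at the cost of enrichment. Here, partly labeled subunits would give broad peaks near the light ones, obscuring the mixed dimers.

Choose 200 mL, which gives 100 mg/L instead of 40 mg/L. Arginine incorporation can be sigmoidal, staying low up to about 40 mg/L and topping 85% at 80–120 mg/L, perhaps because other pathways take a share. Add the label at an OD600 of about 0.6, and induce 30 minutes later. Agreement between laboratories is incomplete, so record the heavy protein's spectrum alone, and verify its mass shift and peak width before mixing.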